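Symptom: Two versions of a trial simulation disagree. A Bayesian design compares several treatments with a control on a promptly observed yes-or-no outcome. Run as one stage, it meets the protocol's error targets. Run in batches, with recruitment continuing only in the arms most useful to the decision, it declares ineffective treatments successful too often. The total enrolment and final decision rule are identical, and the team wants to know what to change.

Likely cause: This can happen with correct code. Expected-loss rules drop arms that look convincingly good as well as convincingly bad, and a dropped arm remains selectable. A lucky treatment estimate or an unlucky control estimate may therefore never be corrected, however many patients the other arms gain. This explanation is untested, so inspect the dropping histories of your false positives.

Remedy: Enlarge the first stage, and only afterwards tune stopping.

1. Confirm that the single-stage design at maximum size has adequate power and some type I error to spare. Otherwise, revise the size or the margin by which treatments must beat control.
2. Check the dropping calculation. Each arm has a Beta(1 + responses, 1 + failures) posterior. Each possible decision names a set of treatments beating control by the margin, and P is the highest posterior probability that any decision is correct. For every permitted set of continuing arms, average the updated P over the next batch's beta-binomial outcomes and subtract the current P. Continue the set with the largest gain.
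3. Simulate the null with dropping enabled and the total fixed. Add one batch at a time to the first stage until familywise error meets its target. This is the essential repair, and it may take several batches.
4. Check power under the alternative. Store every stage's gain and best decision under both scenarios.
5. If you want early stopping, replay those runs, stopping when the gain is at most C/Q, the stage cost divided by the loss from a wrong decision. Search a grid and take the largest value meeting both targets.
6. Validate with new random seeds. With 5,000 runs, an error rate near 5% has a standard error of 0.3 percentage points.
7. Simulate keeping every arm too, since that can need fewer patients when no arm is far worse.

Recalibrate whenever the configuration changes.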